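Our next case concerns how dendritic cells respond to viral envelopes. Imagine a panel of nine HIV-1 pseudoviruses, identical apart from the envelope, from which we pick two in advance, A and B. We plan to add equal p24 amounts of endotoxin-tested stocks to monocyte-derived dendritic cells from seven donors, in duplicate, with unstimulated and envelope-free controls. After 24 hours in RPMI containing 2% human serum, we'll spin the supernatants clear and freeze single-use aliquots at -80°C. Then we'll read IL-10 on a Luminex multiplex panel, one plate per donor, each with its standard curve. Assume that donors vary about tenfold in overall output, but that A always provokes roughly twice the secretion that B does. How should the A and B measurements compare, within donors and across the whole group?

We might wonder whether the bead assay could itself create a difference between A and B. To do so, it would have to read IL-10 differently in the two supernatants. Yet each pair shares its donor, medium, serum, freezing history, plate and standard curve, and the small amount of differing envelope is an implausible source of twofold interference. Any calibration error on a plate affects both samples and largely cancels in their ratio. With readings inside the standard range, we can trust that comparison.

The tenfold variation between donors also scales A and B together. A low responder might give 40 and 20 pg/ml, and a high responder 400 and 200. The pooled values can therefore overlap even though every pair points the same way, so we average the duplicates and analyse the seven paired log ratios.

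We should find that A reads roughly twice as high as B within each donor, and that the geometric mean ratio across the group is also about two.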